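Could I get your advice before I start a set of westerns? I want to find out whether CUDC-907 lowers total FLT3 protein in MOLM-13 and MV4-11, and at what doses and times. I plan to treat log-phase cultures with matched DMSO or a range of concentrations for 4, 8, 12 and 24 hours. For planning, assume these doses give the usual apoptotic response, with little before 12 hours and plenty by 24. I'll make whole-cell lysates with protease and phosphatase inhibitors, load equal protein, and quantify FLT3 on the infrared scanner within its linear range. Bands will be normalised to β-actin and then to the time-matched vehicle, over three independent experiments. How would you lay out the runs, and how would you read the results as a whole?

Let's begin with what the band measures: intact FLT3 carrying our antibody's epitope, relative to actin. It can fall because the drug reduces FLT3, or because dying cells cleave proteins and stop making them. Lysis inhibitors cannot undo that earlier damage.

If death were the whole explanation, we would see steady FLT3 at 4 and 8 hours, followed by loss alongside apoptosis. Could a little early death fool us? Even if 10% of cells lost all their FLT3, the band would fall by only about 10%, far short of a halving. Our time course therefore separates these explanations.

We could also mistake altered glycosylation for loss, so we quantify both the mature band near 160 kDa and the immature band near 130 kDa, and sum them.

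For each line and experiment, we put the full dose series and its time-matched DMSO on one gel. We collect all cells, take an aliquot for annexin V, and probe cleaved PARP and acetylated histone, the latter confirming drug activity. A total-protein stain checks actin in the late samples.

We then read from early to late. A reproducible, dose-dependent fall at 4 or 8 hours, before apoptosis rises, shows that CUDC-907 lowers FLT3, and we report the lowest dose and earliest time for each line. Twelve hours is supportive where viability holds, while loss seen only at 24 hours remains ambiguous and would warrant a caspase-inhibitor comparison. We can run the plan as designed.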